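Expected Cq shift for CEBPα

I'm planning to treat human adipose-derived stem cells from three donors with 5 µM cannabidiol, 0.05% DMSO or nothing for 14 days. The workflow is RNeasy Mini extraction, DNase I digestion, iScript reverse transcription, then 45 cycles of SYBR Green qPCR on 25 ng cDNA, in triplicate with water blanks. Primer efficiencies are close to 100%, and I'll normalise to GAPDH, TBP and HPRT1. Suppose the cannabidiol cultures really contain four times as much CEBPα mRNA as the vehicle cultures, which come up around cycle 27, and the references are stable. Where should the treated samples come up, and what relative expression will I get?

The treated samples should come up at about cycle 25, and you should get a relative expression of about 4 against vehicle.

At 100% efficiency the product doubles every cycle, so four times as much template reaches threshold two cycles earlier. With stable references, ΔCq falls by two as well, giving ΔΔCq = −2 and a fold change of 2² = 4. Normalise to the geometric mean of the three reference quantities, which here is equivalent to averaging their Cq values.

Genomic DNA deserves a moment's thought because CEBPA has no introns, so its primers cannot distinguish the gene from its cDNA. A similar amount of carryover in both groups would add to both signals and pull the ratio towards one. To reduce your result from 4 to 3, however, DNA would have to supply a third of the vehicle signal, equivalent to coming up by itself at about cycle 28.6.

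That is unlikely after both column purification and DNase digestion. As a rough estimate, 25 ng of RNA represents one or two thousand cells, which originally held a few thousand copies of the gene. The column removes most of those and DNase destroys nearly all the remainder, leaving perhaps a few copies per well. These would appear in the mid-thirties or later. Even a background at cycle 33 would contribute only 1/64 of the vehicle signal and give a ratio of about 3.95, a difference well within pipetting scatter. Running 45 cycles does not increase its share, because your Cq values are set much earlier.

Average the technical triplicates, calculate ΔΔCq against each donor's own vehicle culture, and do the statistics on those three donor values. With typical scatter of a couple of tenths of a cycle, individual estimates might range from roughly 3.5 to 4.6, centred on fourfold.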